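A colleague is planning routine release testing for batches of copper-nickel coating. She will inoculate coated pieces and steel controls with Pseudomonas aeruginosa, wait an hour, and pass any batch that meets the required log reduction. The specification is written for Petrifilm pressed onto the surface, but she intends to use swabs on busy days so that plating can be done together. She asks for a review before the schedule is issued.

A quick pass on a swab day could release a weak batch. For some P. aeruginosa strains on this kind of coating, swab counts are typically hundreds of times lower than contact counts, and the gap can be huge even when films show little killing. Matching steel controls would not reveal this, and the gap is too erratic for an adjusted pass mark. She should calculate log10(steel count / coating count) from Petrifilm alone and file any swab results separately. I will approve the schedule once it specifies Petrifilm for every release decision.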